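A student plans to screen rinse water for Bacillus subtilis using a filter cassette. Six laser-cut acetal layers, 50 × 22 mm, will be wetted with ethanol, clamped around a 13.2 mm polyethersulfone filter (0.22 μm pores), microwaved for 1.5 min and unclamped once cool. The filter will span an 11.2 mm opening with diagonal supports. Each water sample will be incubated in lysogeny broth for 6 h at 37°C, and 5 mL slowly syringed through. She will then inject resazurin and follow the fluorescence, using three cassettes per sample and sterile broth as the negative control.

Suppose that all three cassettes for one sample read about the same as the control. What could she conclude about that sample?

A negative reading is meaningful only if the sample passes through the filter and the dye stays with the captured cells, so the ethanol step matters first. Ethanol and brief heating can bond acrylic because hot ethanol softens that amorphous polymer's surface. Acetal is highly crystalline, resists alcohols and melts at roughly 165–175°C, far above ethanol's boiling point. The ethanol should simply evaporate, leaving the layers essentially unbonded when the clamp comes off.

Syringe pressure might seem the threat, but slowly passing 5 mL through a supported membrane of about 1 cm² should be tolerable in a sound cassette unless it clogs. Here there is no real bond to split. Liquid will escape between the layers or around the filter much more easily than through 0.22 μm pores, carrying cells with it, and the resazurin will leak too. All three cassettes share this defect, and sterile broth reads low whether or not its cassette works.

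Residual ethanol or formaldehyde from laser-cutting acetal could also suppress metabolism, although washing and drying should make this minor beside the leakage.

She could therefore conclude nothing about whether the sample contains B. subtilis, because the cassettes will most likely leak or fall apart. She should remake them in acrylic, or keep the acetal permanently clamped with gaskets, check the seal with dye, and repeat alongside rinse water spiked with a low level of B. subtilis. If that control responds, a blank-like result would mean that no viable organisms were detected after six hours' enrichment.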